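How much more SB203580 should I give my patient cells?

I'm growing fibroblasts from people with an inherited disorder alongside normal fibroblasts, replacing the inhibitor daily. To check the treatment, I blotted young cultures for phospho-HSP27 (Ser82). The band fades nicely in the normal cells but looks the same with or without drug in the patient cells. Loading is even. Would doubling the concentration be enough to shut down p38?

Adjusting the dose until phospho-HSP27 fades is common, but it assumes that all the signal depends on p38, and Ser82 is a target for other kinases too. Rothmund–Thomson fibroblasts can keep this band under a treatment that blocks p38 and lowers it in normal cells. Support for that is sparse and qualitative, so find out what your own cells do before changing anything.

Probe those same vehicle and drug lysates for total MK2, which p38 acts on directly. Run the gel long enough to separate a doublet at 45–50 kDa, and choose a loading control well away from there. The top band is the phosphorylated, active form.

If treatment removes the top band and leaves the bottom one, your dose works. The remaining HSP27 phosphorylation is probably independent of MK2, and extra drug would invite off-target effects.

If the top band survives, look into your stock and feeding schedule.

If vehicle shows just one band, you have no answer yet. Cells given 30 μM anisomycin for 45 minutes will show where the shifted form should run.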